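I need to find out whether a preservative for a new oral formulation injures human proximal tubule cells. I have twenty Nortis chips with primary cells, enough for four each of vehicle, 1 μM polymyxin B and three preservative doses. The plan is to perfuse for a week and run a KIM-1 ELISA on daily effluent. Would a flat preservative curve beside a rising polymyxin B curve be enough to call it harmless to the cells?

It would not. C14 benzalkonium chloride and ochratoxin A can both kill cells in tubule chips without a clear KIM-1 rise. Your preservative may behave differently, but a polymyxin B response cannot tell you that.

Keep the daily ELISA and add a count in all twenty chips on day seven. Perfuse the lumens with 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 in PBS with calcium and magnesium, at 5 μL/min for 20 minutes. Incubate for 10 minutes at 37 °C, then count at least three random regions per tubule. Percent viability is 100 × (nuclei − dead cells) / nuclei, with each chip as one replicate. Compare total nuclei with vehicle too, because cells that have washed away cannot stain.

Measure the preservative and its metabolites in inlet medium and effluent by LC–MS/MS, and add a cell-free chip to estimate losses to the device. Write "no detectable injury" only for doses with confirmed exposure, no KIM-1 rise, no excess death and no loss of nuclei.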